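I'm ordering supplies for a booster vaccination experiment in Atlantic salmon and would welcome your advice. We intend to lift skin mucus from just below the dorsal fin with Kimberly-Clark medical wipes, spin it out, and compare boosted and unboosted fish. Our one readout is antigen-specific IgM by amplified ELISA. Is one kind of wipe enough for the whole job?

Absorbents affect mucus readings protein by protein, so what matters is whether yours suits everything you measure. Trouble would arise if you also wanted complement C5, which reads low after these wipes, or if you used gauze or cotton, which lower IgM. Your only target is specific IgM, and medical wipes cause no detectable loss of it in salmon skin mucus. Keep to your chosen site, since the tail reads higher than the trunk, and spread both groups across plates with a reference curve. Order the wipes and proceed as planned.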